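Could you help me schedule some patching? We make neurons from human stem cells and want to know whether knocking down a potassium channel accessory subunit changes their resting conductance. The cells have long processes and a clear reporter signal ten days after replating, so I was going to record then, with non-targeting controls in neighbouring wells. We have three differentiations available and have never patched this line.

Conductance differences arise from channels that cells have already put to work, and young neurons may still be acquiring them. Neighbouring controls cannot reveal an effect that has yet to develop. Mouse cerebellar granule cultures settle at about two weeks and are best recorded on days 14–18, but that evidence is limited and your cells may take much longer. Pilot both groups at several ages. Find when controls fire repetitively and their resting potential and input resistance stop trending. Fix that window, then interleave both groups within it, measuring G = ΔI/ΔV near rest.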